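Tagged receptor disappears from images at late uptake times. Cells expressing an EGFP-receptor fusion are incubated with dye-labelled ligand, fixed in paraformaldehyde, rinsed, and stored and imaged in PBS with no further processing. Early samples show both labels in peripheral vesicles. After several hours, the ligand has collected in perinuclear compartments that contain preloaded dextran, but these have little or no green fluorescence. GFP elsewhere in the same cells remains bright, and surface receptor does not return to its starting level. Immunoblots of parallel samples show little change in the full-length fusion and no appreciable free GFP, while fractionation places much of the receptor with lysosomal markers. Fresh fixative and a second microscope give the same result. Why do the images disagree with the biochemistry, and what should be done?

The receptor has most likely reached lysosomes intact, where acid has quenched its EGFP. EGFP has a pKa near 6, and even a cytoplasmic tag can encounter acid after sorting into intraluminal vesicles. It can stay dark after fixation and storage in PBS unless the cells are permeabilized. Residual acidity is the likely reason, though unproven. Blots detect the protein whether or not it fluoresces, and yours argue against degradation or tag cleavage.

1. Image a late sample, add 0.1% saponin in PBS at pH 7.4 for 10 minutes, and reimage the same field at identical settings. Green appearing in the dextran-positive compartments supports quenching, in which case make this step routine. Use fixable dextran so that it stays put, and include a no-ligand control to see whether delivery depends on ligand.

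2. If they remain dark, stain with polyclonal anti-GFP and a spectrally separate secondary, since EGFP may have denatured or been fixed in a dark state. Try 0.1% Triton X-100 for better access to internal vesicles, and costain for LAMP1. A receptor antibody is the fallback.

3. For independent confirmation, add 50 mM ammonium chloride at pH 7.4 to live cells after uptake. Reversible quenching should lift within a minute or two. Avoid treating during uptake, which alters trafficking.

For future live work, use an acid-tolerant tag such as mCherry, checking by blot for cleavage. Do not quantify receptor loss from the existing green images.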